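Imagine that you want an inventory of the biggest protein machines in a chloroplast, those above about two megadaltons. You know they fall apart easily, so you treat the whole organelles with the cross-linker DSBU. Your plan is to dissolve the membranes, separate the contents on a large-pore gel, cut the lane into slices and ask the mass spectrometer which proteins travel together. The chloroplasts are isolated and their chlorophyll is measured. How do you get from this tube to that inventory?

Most of you would reach for digitonin, and with untreated chloroplasts you would be right. But cross-linked chloroplasts barely yield to it, and the more DSBU you use, the less you extract. Perhaps the packed thylakoids become stitched together, though nobody has proved that. Dodecyl maltoside will give you mostly the smaller complexes, and Triton gets you only part of the way. So here is the idea to remember. Your assemblies now have covalent bonds holding them together, which means you can extract them with one percent SDS.

Let us walk through it. Set the suspension to 0.3 micrograms of chlorophyll per microlitre. Give it one millimolar DSBU, with ten percent DMSO final, for two hours at room temperature. Prepare two percent SDS, weight per volume, in 50 millimolar imidazole at pH 7.0, 50 millimolar sodium chloride, two millimolar aminocaproic acid and one millimolar EDTA. Combine equal volumes, leave them on the bench for twenty minutes, and spin for two minutes at 20,000 g.

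Now load twenty micrograms' worth of chlorophyll on your large-pore gradient gel. Leave the Coomassie in the cupboard, since SDS already charges the proteins, and make the cathode buffer with 0.1 percent SDS instead. Climb from zero to 100 volts over forty-five minutes, then to 460 volts over eighteen hours.

Do not be discouraged by weak staining. What counts is summed iBAQ intensity and the number of cross-links in each high-mass slice. Always run an SDS lane without cross-linker to see whether that signal really depends on the links.

Finally, be modest in your claims. Native markers may not calibrate these particles, so your masses are apparent, and you have not shown native structure or activity. Look for known subunits clustering, and back new partners with interprotein links. The evidence is slim and comes from Arabidopsis, so compare detergents yourself when you change material.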